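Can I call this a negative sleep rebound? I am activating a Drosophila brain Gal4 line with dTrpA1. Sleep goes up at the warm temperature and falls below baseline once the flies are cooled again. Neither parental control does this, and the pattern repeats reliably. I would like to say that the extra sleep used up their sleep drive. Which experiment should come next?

Repeat it with and without tsh-Gal80 before claiming that. Many brain drivers also label ventral nerve cord neurons, which might cause the drop independently of the sleep. Parental controls cannot show this.

Check with GFP that Gal80 clears the cord and spares your target. Run everything together, including matched controls. For activation and recovery separately, calculate experimental change from baseline minus control change, and test whether Gal80 shifts it. Comparable induction without the drop means you shouldn't claim rebound. If both survive, homeostasis remains possible. Evidence for this split is narrow, so test your own line.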